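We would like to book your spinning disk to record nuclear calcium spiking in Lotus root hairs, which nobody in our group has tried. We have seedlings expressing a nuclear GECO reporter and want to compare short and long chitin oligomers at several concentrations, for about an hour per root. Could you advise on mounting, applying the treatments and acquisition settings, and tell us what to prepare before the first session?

That should work well, and I'd book a half-day pilot first. Bring young seedlings screened for fluorescence, medium, oligomer aliquots and Nod factor as a positive control. Tell us which GECO you have.

Mount roots in a coverslip chamber sealed with vacuum grease, cover the shoot against drying and allow 30 minutes' recovery. Practise exchanging solutions gently beforehand.

Start with a 20x objective on growing hairs, using 488 nm for green GECO or 561 nm for red, low power, 100 to 200 ms exposures and a frame every 5 seconds. Add a shallow stack if nuclei drift.

Record ten minutes of baseline, then apply mock, CO4 or CO8 at 10 nM to 1 µM, using one treatment per root. Finish silent roots with 10 nM Nod factor to confirm they can spike.

Root chitinases can shorten CO8 within minutes, understating its potency. To check in Lotus, repeat the treatments, including mock, with the inhibitor acetazolamide (1 mM, solvent and pH matched), present from 30 minutes beforehand and throughout recording.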